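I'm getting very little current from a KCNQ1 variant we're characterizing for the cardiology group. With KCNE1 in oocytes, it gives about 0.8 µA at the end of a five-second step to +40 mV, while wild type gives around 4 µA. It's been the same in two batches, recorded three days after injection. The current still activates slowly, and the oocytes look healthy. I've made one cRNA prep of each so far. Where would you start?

I'd start with fresh cRNA. A fivefold reduction could well be real, but both oocyte batches received the same preps, so one poor transcription would explain it equally well. Sequence the whole variant insert if you haven't, then linearize and transcribe both constructs side by side. Check integrity on a denaturing gel and measure concentration with a fluorescent RNA assay, since leftover nucleotides inflate absorbance. Running the old preps on a gel today may give you an early answer.

Inject equal amounts, say 10 ng KCNQ1 with 2 ng KCNE1, and record about ten oocytes per group on the same day. Include KCNE1 alone, because it recruits endogenous Xenopus KCNQ1 and produces a slow current that can reach several hundred nanoamps. Much of your 0.8 µA could be background, so slow activation doesn't prove the variant works.

If the deficit persists, look next for shifted activation, which your existing recordings may already show. Step from a holding potential of -80 mV to voltages up to +80 mV, measure tails at -40 mV, and allow 20 to 30 seconds between sweeps. A right shift or slower activation can greatly reduce current at +40 mV. Also test both constructs without KCNE1, since a variant that behaves normally alone points to altered modulation by KCNE1.

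If gating looks normal, measure surface expression by biotinylation or an extracellular tag. Less surface protein suggests a trafficking or stability defect, while normal levels suggest impaired opening or conductance. Confirm trafficking in mammalian cells at 37 °C, because cool oocyte incubation can partly rescue misfolding. CHO cells are also a good fallback if you can't separate the variant from background.

For the cardiologists, add a group with 5 ng each of wild type and variant, and compare it with 5 ng wild type alone, keeping KCNE1 constant. Less current from the mixture suggests a dominant negative effect, which matters for a heterozygous patient.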